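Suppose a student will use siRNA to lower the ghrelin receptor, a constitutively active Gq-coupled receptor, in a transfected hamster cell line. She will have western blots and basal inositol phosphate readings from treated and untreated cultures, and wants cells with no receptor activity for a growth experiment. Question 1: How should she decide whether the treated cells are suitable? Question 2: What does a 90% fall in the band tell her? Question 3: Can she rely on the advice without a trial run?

Answer 1: She should measure signaling beside receptor-null cells, with all cultures handled alike. After confirming that full-expression cells signal above the null, she calculates remaining activity as (knockdown − null)/(full − null). Raw readings include background, so only the null shows what zero looks like.

Answer 2: It tells her how much protein is gone. For the viral receptor US28 in inducible HEK cells, expect roughly half the raw inositol phosphate signal to survive removal of over 90% of the protein, a rough guide resting on one clone. Even US28 that is invisible on a blot can signal strongly.

Answer 3: She can rely on the logic of the null comparison, and on a complete knockout removing the receptor's own activity. She cannot borrow the US28 figures or assume siRNA is enough. The mismatch is not established for other receptors or RNA knockdown, so the comparison is her trial run. If treated cells match the null, she accepts them as silent for this readout. If they signal well above it, she uses receptor-null cells for the growth experiment.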